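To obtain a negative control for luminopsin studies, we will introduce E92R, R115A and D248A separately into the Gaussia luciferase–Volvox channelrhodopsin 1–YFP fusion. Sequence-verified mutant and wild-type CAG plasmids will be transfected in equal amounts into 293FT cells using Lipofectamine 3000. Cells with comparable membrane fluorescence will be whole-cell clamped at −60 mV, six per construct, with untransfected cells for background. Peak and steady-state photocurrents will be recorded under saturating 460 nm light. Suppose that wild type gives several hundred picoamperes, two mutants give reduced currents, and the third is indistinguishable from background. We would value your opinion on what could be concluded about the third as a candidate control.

The first question is whether the silent mutant has a disabled channel or simply puts less protein in the membrane, since point mutations can impair opsin folding and trafficking. Equal amounts of plasmid would not settle that, but the selection of cells does address it. YFP is part of the same polypeptide, and recordings are made from cells with comparable membrane fluorescence. To reduce several hundred picoamperes to a background of perhaps ten, surface protein would have to fall by roughly twentyfold or more. A difference that large would be obvious when choosing cells, while the modest variation that survives matching could not erase the current.

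The recording conditions also suit the question. At −60 mV there is a strong inward driving force for a cation channel that reverses near zero. Saturating light makes a modest loss of sensitivity an unlikely explanation, and it is far more intense than the light the attached luciferase supplies. Measuring both peak and steady-state currents would reveal a mutant that opens briefly and then desensitises. The wild type and the two partly active mutants show that the setup detects both full and reduced responses, and untransfected cells define the floor. Six cells per construct is adequate for a difference this large, provided the mutant is consistently silent. Report the individual currents and the background range so that readers can see the upper limit on residual activity.

The third mutant can therefore be described as a membrane-expressed fusion with no detectable photocurrent under these conditions, and it is the right candidate to take forward as the negative control. The other two are unsuitable because they still conduct. Its luciferase sequence is unchanged, so it should still emit light with coelenterazine, which you can confirm when you first use it alongside the wild type.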